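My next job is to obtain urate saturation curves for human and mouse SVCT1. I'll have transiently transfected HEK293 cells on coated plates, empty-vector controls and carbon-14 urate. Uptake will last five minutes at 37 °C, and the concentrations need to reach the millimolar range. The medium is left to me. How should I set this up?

I need more substrate than ordinary medium readily holds, and my instinct is to reject the obvious fix without trying it. I should be wary of that. Multiplying one assumed penalty by another produces a number that looks like evidence, even when neither has been shown to apply.

The fix here is pH 10. I would halve the uptake because urate's second pKa is near 10, then shave it to 40% for stress. But that presumes transport follows bulk monoanion, and that because acid slows SVCT1, alkali must too. If I trust it, I give up the high concentrations for a loss that may not exist.

Reasoning alone can't supply the true figure. Empirically, both human and mouse SVCT1 retain about 100% of their urate uptake over five minutes at pH 10. The support is thin and the mechanism unknown, so I'll verify it and keep exposures short.

First I'll compare 10 µM tracer at pH 7.4 and 10 in sodium-matched Krebs–Ringer, buffering the latter with 20 mM CAPS. Each gets its own empty-vector subtraction, time course and integrity check. If the clearance ratios sit near one, I'll go up to 1.5 mM at pH 10, convert clearances to rates and fit them. The human Km will probably be loosely defined, since it lies near that limit. Both sets of constants go into the report as pH 10 values.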